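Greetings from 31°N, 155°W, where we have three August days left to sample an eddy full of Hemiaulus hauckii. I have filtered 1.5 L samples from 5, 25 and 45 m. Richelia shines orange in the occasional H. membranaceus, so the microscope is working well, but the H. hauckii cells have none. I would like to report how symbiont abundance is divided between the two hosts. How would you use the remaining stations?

Spend them opening live H. hauckii cells. Their Richelia can glow as red as the chloroplasts and disappear on a filter while the symbionts of H. membranaceus remain orange. Your apparently empty species could hold most of the eddy's Richelia.

Make a gentle tow at every station and put fresh chains in seawater on glass. Count cells across many chains, press the coverslip until they just break, and tease out the contents. With optics that transmit red fluorescence, look for trichomes ending in a heterocyst, noting colour and heterocyst number. Record absence only in well-dispersed cells, and keep unreadable ones out of the denominator. At the next stop, also compare these preparations with intact cells and filters.

For each depth, multiply your filter count of H. hauckii per litre by the proportion positive and the mean heterocysts per positive cell. Compare that with heterocysts per litre counted directly in H. membranaceus.

Base your uncertainty on differences among chains and tows, and say that you assumed the tow ratios hold at all three depths.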